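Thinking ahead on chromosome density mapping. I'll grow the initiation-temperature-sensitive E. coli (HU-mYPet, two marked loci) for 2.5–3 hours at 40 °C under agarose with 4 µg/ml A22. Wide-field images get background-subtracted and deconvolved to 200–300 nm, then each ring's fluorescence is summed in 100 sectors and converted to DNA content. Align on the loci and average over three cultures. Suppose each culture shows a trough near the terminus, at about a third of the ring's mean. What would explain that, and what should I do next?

Let's size the trough first. With initiation blocked and ongoing rounds finishing in roughly an hour, each ring should be one 4.6 Mb chromosome. That averages 46 kb per sector, against about 15 kb in the trough. On a ring roughly 4 µm around, our resolution spans five to eight sectors, so blur would make a narrow trough look shallower.

Could HU simply label the terminus poorly? We have roughly tens of thousands of dimers, or one per few hundred base pairs, exchanging within seconds. Sites aren't saturated, and no region should run short. We would need threefold lower binding averaged over many kilobases, yet regional base composition varies by only a few percentage points. The terminus is also slightly AT-rich, so an AT preference would brighten it. A replication gradient is similarly unlikely after this long an arrest, particularly in cells with one focus per locus.

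The likeliest explanation is a real, extended stretch near the terminus carrying about a third of the average DNA per sector, plausibly organised by MatP excluding MukBEF. Next, we would confirm the profile with an independent DNA stain and repeat it in a matP deletion, expecting the trough to become shallower.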